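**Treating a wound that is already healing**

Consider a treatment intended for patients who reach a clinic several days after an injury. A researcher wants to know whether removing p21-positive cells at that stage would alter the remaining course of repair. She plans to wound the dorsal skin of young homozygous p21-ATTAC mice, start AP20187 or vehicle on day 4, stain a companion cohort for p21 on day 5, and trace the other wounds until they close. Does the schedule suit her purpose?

The intended treatment begins in an established wound, and that settles the schedule. Day 4 is an appropriate time to dose.

Late dosing misleads when it is used to ask whether p21-positive cells contribute to repair at all. The protein appears at mouse wound edges within 3 hours. In young adult male p21-ATTAC homozygotes, one 2 mg/kg dose before injury delays early closure, whereas dosing on day 3 has no significant effect through day 6. Findings vary among laboratories, so anyone studying that early contribution should test it in their own animals.

Here, however, a dose before injury could change the wound before it reached the stage of interest. The researcher needs both groups to heal undisturbed until treatment begins. Her design also contains the two things that late dosing requires: a depletion check at the time of treatment and observation through to closure.

She should count dermal and epidermal cells separately, compare healing from day 4 onward, and report the outcome as the effect of clearance in established wounds. The experiment should proceed as designed.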